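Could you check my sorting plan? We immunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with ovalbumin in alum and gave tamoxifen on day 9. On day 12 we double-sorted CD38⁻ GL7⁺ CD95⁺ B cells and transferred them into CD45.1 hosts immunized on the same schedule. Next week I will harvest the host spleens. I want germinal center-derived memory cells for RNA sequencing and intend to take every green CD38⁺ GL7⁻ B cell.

The usual approach is to collect all reporter-positive memory cells, and its flaw is that S1pr2-CreERT2 also marks activated B cells that skip the germinal center (GC). In a directly immunized reporter mouse, these can make up about half of labeled memory, even with late tamoxifen. Separating them takes a division-history reporter, since isotype gates lose real GC progeny and antigen bait can favor the contaminants.

Your hosts, however, received only purified GC cells and carry no reporter themselves. Their green memory cells therefore descend from GC cells, so go ahead as planned.

1. Gate live, dump-negative B220⁺ singlets.
2. Select CD38⁺ GL7⁻ ZsGreen⁺ cells, setting the green threshold with a host that received no transfer.
3. Collect all isotypes without antigen bait, sorting straight into lysis buffer because donor cells will be scarce.

Labs differ on how much labeling occurs outside GCs, so check that locally if you ever sort memory from the donors. For this experiment, just confirm purity in your day 12 post-sort files.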